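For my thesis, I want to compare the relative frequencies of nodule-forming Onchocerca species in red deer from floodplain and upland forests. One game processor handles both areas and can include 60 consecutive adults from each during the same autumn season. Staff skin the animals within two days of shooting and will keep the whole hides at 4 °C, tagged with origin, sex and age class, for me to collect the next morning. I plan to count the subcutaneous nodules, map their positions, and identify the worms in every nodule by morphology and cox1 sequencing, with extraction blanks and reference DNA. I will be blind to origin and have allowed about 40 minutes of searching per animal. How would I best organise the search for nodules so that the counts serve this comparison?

Forty minutes should be enough to inspect and palpate a hide in strips, and a few days in the cold will neither erase fibrous nodules nor usually prevent cox1 amplification. Old, calcified worms may resist identification, but you can count those as unidentified. With consecutive animals from one season, recorded age and sex, and a blinded searcher, I see little to fear from selection or your own expectations.

Where will the nodules be once the skin comes off, though? Skinning splits the animal through the subcutaneous tissue, the very layer they occupy. A nodule bound closely to the skin leaves with the hide, while one lying deeper, against the muscle fascia, can stay on the carcass. A hide gives a fair count only for worms that reliably travel with it. Red deer carry more than one nodule-forming species, with O. flexuosa mainly over the back and flanks and O. jakutensis mainly around the thighs and rump. Fat cover and the ease of separation differ between these regions, so you cannot assume that equal fractions come away.

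If one species tends to stay behind, it will look rarer than it is. With equal true numbers, recovering 90% of one and 30% of the other gives an apparent ratio of three to one, and lightly infected deer become false negatives. Using one processor might preserve the direction of a habitat difference, but the proportions would still be wrong, and fatter deer in one forest could shift the split enough to create a difference. Neither sequencing nor longer searching can recover nodules you never received.

I cannot say how large the loss will be, but it bears directly on your comparison and cannot be repaired after butchering. Arrange to attend skinning and search both surfaces of every animal, under coded tags. Spend about fifteen minutes on the carcass before trimming and twenty-five on its hide the next morning, following one fixed map of body regions and recording which surface yielded each nodule. Then compare the forests using the combined counts.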